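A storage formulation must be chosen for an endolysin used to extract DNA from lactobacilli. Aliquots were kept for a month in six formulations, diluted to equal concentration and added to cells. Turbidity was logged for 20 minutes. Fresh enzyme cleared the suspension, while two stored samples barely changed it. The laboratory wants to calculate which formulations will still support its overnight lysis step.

Turbidity roughly tracks unburst cells. If bursting times cluster around t0 with logistic spread τ, optical density falls between plateaus A1 and A2 as

OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)].

Differentiating at t0 gives the maximal rate, (A1 − A2)/(4τ). That tangent meets A1 at the lag, t0 − 2τ.

Less active enzyme can push the lag far beyond 20 minutes yet still clear cells overnight. Therefore record for at least three hours, extending unfinished curves, and correct for enzyme-free decay. Report lag and rate separately, then choose formulations that finish within the extraction's incubation time.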